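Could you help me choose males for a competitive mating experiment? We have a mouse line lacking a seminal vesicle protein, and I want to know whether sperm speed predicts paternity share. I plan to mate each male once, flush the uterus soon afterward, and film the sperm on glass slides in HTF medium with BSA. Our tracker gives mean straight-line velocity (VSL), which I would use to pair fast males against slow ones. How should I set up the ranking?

Fix the filming surface before ranking anyone. Expect roughly three quarters of freshly ejaculated mouse sperm to stick to glass by their heads despite BSA. They keep beating, so the tracker may count them as slow swimmers. If your mutation alters stickiness, you could end up ranking males by adhesion.

Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them, and let them dry. Assemble them with the films facing inward across spacers of about 100 µm, rehydrate with 37°C medium, and drain the excess.

This recipe is only a starting point, so divide a fresh uterine flush between coated and bare chambers. Epididymal sperm rarely stick and cannot test it. On video, classify motile cells as free, intermittently attached or continuously attached. Accept the coating when about 10% or fewer attach and the tails still beat normally.

Then film every male at the same short delay after mating and collection. Rank on tracks without attachment, and record each male's attached fraction. If genotypes differ in that fraction, check whether including attached tracks changes your pairings.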